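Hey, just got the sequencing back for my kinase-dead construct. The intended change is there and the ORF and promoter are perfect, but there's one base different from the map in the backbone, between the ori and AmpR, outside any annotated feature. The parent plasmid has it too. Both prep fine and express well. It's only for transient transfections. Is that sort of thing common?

Yes, it's very common, and your construct is fine to use. Plasmid maps are often assembled from old reference sequences, so small backbone discrepancies turn up regularly with whole-plasmid sequencing. Because the parent has the same base, your mutagenesis didn't introduce it, and your wild-type and kinase-dead plasmids remain matched. It lies outside any annotated feature, and the good preps and expression show that the backbone is doing its job.

There's no need to correct it or resequence. Update both maps so nobody puzzles over it later, and go ahead with your transfections.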